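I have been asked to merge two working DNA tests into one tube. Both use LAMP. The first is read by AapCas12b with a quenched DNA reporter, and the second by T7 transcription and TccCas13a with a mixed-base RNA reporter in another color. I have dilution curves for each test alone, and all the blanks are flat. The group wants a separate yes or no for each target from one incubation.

What stands out is that the RNA reporter will now share a tube with activated AapCas12b. That enzyme can cut RNA reporters, including this mixed-base one, although it spares poly(U). The first target could therefore light both colors. More blanks would not warn me, because Cas12b stays inactive in them.

Some labs have combined these enzymes without apparent trouble, so I should check before redesigning. I will give the complete mixture plenty of Cas12b target alone, at our working temperature, and compare its RNA channel with a no-target tube. I will also try each activated enzyme against each reporter.

If nothing crosses over, TccCas13a stays. If the RNA channel rises, I will pair AapCas12b and a poly(T) DNA reporter with HheCas13a and a poly(U) reporter. HheCas13a does not always give a usable one-pot signal, so I must screen primers and guides and see it work before committing. TccCas13a would then be suitable only for an internal control.

Finally, I will run neither target, each alone, and both. Abundant Cas12b target must leave the second target's channel at baseline.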